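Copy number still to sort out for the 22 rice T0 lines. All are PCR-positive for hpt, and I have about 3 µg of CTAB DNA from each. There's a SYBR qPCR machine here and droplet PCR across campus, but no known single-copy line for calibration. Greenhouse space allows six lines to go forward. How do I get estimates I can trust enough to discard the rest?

Use the droplet PCR on all 22. It needs no single-copy calibrator and separates one copy from two far more reliably than SYBR.

1. Ask the facility for a duplex of hpt (FAM) and an established single-copy rice reference such as PLD or SPS (HEX). EvaGreen in separate wells works without probes, but adds pipetting error.
2. Measure the DNA by fluorometer, since RNA inflates absorbance in CTAB preps. Digest about 200 ng with an enzyme that cuts within the T-DNA but outside both amplicons. Otherwise, tandem copies share a droplet and count as one.
3. Try two lines first on a 55 to 62°C annealing gradient, with 10 ng per 20 µL reaction, 900 nM primers and 250 nM probes. Rice has a small genome, so it is easy to overload.
4. Run every line in duplicate, with wild-type and water controls, aiming for over 10,000 droplets per well.
5. Calculate copy number as twice the hpt/reference ratio, so a hemizygous single copy gives a ratio of 0.5. I'd accept 0.8 to 1.2 copies where duplicates agree and the confidence interval excludes two. Repeat values near 1.5 or well below one using another tiller, as they may be chimeras.
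6. Check the single-copy candidates for your complete gene cassette by PCR, and for expression if possible, because hpt can integrate without it. Choose six healthy plants from different calli.

If you have too few, fill the spaces with two-copy lines, whose inserts may segregate. Hold a few reserves as tillers in small pots until your six set seed, since some T0 plants are sterile. Then check about 60 T1 seeds per line for 3:1 segregation on 50 mg/L hygromycin, which supports a single locus.

If droplet access falls through, run efficiency-corrected SYBR in triplicate and provisionally treat the lowest cluster of ratios as one copy. That will remove high-copy lines, but won't reliably distinguish one from two.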